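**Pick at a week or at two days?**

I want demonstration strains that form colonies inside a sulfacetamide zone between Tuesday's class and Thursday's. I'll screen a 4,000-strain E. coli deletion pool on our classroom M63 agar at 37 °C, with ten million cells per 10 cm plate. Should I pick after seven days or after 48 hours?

**Best answer**

Most people would worry about coverage, but your inoculum puts dozens of cells per strain just inside the zone edge.

An early cutoff can also make latecomers look incapable, as when mutant mice with a slowly maturing uterus seem beyond rescue by an implantation signal given on the usual day. Sulfonamide-resistant colonies can take about a week, so you may well miss some, or all.

But that misleads only if you're asking which mutants are resistant. You're asking which show up within two days, and a later colony fails that requirement by definition.

Pick at 48 hours, comparing with a parent-only plate. If nothing qualifies, this screen offers no strain for your timetable.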